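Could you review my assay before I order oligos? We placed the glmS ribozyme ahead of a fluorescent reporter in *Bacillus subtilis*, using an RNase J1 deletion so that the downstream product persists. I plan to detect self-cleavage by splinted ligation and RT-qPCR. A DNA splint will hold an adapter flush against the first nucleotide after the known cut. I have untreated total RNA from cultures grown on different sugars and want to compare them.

A quick run with that splint could tell you that an active ribozyme hardly cuts. The end you are targeting bears a hydroxyl and cannot ligate. The ligatable product in your strain is two nucleotides shorter, because an unknown activity trims the hydroxyl end to a monophosphate. On your splint, it would leave a gap and join poorly.

1. Number the first nucleotide after the cut +1, and order a second splint that places the adapter directly against +3.
2. Test both splints with and without polynucleotide kinase treatment of the RNA. Expect the +3 splint to work on untreated RNA and the +1 splint to need kinase.
3. Sequence the products to confirm the junctions, since the offset known for native glmS needs checking in your fusion.
4. Include no-ligase and inactive-ribozyme controls, use a reporter-specific primer, and normalize to an internal reporter amplicon.

Report both ends for each sugar. Nobody has established what fraction gets trimmed, so the +3 signal alone cannot give you percent cleavage.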